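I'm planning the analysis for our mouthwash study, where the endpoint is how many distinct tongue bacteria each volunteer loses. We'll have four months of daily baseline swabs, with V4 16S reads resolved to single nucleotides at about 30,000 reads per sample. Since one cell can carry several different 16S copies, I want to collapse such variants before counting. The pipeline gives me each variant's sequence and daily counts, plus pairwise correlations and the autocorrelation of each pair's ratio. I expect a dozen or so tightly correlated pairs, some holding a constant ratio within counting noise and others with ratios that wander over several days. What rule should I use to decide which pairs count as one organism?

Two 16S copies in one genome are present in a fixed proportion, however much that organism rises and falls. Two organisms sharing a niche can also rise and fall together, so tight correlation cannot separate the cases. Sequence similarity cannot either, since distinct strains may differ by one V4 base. How much would a steady ratio prove? Two variants at one percent each give about 300 reads apiece, so their ratio carries roughly eight percent counting noise. Partners whose balance is held well within that, or resets between swabs, would look like one cell. Wandering is ambiguous too, because a second strain carrying just one of the variants would move the ratio of two real sister copies. The counts cannot tell me how common these situations are.

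With only a dozen pairs, it is practical to ask whether any bacterium actually carries both sequences. A one-base difference leaves that open, whereas good matches to different families all but exclude it.

I would therefore use covariation only to make the shortlist, then classify each variant against an oral reference and search whole genomes with all their 16S copies. Count a pair as one organism when both variants occur in the same genome, even if the ratio is autocorrelated. Count it as two when they belong to distant taxa, even if the ratio is constant. Leave other close pairs unresolved and calculate the endpoint both ways. I am fairly confident in this, though a reference genome only shows that two variants can share a cell.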